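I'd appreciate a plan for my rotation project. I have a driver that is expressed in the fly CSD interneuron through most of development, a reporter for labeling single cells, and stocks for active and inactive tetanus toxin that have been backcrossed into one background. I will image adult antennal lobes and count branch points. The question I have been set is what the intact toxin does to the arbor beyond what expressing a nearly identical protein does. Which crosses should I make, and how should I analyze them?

Make two crosses, one to the active toxin and one to the inactive toxin, and compare them directly. That contrast is exactly the question you were given.

A third, reporter-only group is needed when the inactive line stands in for a normal neuron and the claim is a subtle change, no change or a precise change from normal. On thin evidence and for unknown reasons, the inactive toxin can slightly alter CSD branching, and a shift shared by both lines would drop out of their comparison. You are asking what the intact toxin adds beyond a nearly identical protein, so anything the two share is meant to drop out.

1. Use the same driver and reporter in both crosses. Rear them together and dissect adults at the same age.
2. Select singly labeled neurons, image them with the same settings, and code the files so that you count without knowing the genotype.
3. Record dendritic and terminal branch points separately. Active toxin can move them in opposite directions, and pooling could cancel two real effects.
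4. For each compartment, subtract the inactive-toxin mean from the active-toxin mean and give a confidence interval. Use the inactive counts as they are, with no correction.
5. Word the result as the effect of intact toxin relative to its inactive counterpart, since that is what you have measured.

If you later want to say that a phenotype comes from lost neural activity, add a UAS-EGFP-Kir2.1 genotype then. In this cell, Kir2.1 reproduces the toxin's dendritic overgrowth but reduces terminal branching less, so the two manipulations are not interchangeable.

For the rotation question, go ahead with the two crosses and use the inactive toxin as your baseline.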